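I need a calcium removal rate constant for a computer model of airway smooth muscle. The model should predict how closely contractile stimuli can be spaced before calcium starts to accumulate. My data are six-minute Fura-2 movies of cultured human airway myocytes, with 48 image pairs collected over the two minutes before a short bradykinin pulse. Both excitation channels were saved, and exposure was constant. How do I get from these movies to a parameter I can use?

Each point in your traces is one fluorescence signal divided by another, and both weaken as the movie runs. If their fading constants differ, the resting ratio follows exp[−(k340 − k380)t]. The decline after bradykinin then mixes calcium removal with dye behavior. By calculation, a 0.2-unit response with a true 1/e time of 25 seconds appears to take about 22 or 31 seconds under a downward or upward drift of 0.0005 units per second. Your predicted stimulus spacing would inherit that error, so separate the two first.

1. Register the channels, remove background and compute ratios. Pool the area occupied by myocytes into one trace per movie.

2. Describe its first 48 points with D(t) = a·exp(−bt), permitting a rise or a fall. Resist pinning the curve to the movie's end. Calcium often persists there, and that persistence is exactly what you want to model. Set aside movies with spontaneous waves before the pulse.

3. Evaluate D out to six minutes and rescale every cell by D(0)/D(t). This is dispensable only if the projected change is insignificant next to the weakest transient.

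4. From each rescaled trace, subtract its pre-bradykinin average, computed after dropping points over two standard deviations from the mean.

5. Starting at the peak, of height A and time tp, fit A·exp[−(t − tp)/τ]. Your parameter is 1/τ, while A/τ gives the initial slope's magnitude. If residuals reveal a sustained component, include an offset as well as the correction.

6. Verify that silent cells have no remaining trend, and be wary of large τ values from dim cells or small transients. Recompute A and τ across the plausible range of b, then run your model across that range.

Treat 1/τ as an effective recovery constant, since a single exponential is approximate and the ratio is not strictly linear in calcium.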